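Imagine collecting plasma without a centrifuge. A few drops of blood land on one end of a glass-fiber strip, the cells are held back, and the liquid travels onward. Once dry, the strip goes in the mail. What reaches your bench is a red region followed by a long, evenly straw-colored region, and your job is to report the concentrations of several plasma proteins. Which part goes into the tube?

Even color suggests that any part would do, but position can change your answer nearly twofold. Recovery peaks beside the red cells, drops steeply, then tapers. So throw away the first five millimeters of plasma and extract the next fifteen in one piece, every time. When all proteins on a replicate read high or low together, divide by that strip's total protein and multiply by the average total across strips. Save the originals, since this also removes true differences between people. The window has had little testing, so slice up trial strips to check yours.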